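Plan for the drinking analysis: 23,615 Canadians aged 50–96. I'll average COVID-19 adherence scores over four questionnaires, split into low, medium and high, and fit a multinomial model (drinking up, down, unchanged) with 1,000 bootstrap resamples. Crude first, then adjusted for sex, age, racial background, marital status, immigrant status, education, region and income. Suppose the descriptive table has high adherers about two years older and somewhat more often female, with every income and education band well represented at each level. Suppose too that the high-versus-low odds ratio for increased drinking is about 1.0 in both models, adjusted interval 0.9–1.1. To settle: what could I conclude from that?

An adjusted null could be uninformative if adherence were so closely tied to age, sex, income and education that little independent variation remained. Here, a two-year age gap is roughly a fifth of a plausible ten-year standard deviation, the sex difference is modest, and every income and education band appears at each adherence level. Doubling the standard error would require the covariates to explain about 75% of the variation in adherence, whereas these differences suggest a few percent. Correlation between income and education could blur their own coefficients without destabilising the adherence estimate.

Nor should the data run thin. With roughly 7,900 people per level if split evenly, and an illustrative 10–20% drinking more, each level would contain about 800–1,600 increases. That implies a standard error of roughly 0.04–0.05 for the log odds ratio, matching the interval of 0.9–1.1 and leaving little room for variance inflation. A thousand bootstrap resamples is adequate for that interval.

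Confounding could in principle conceal an association, but agreement between the crude and adjusted estimates shows little net confounding by the measured variables. An unmeasured factor would need substantial links to both adherence and drinking, in just the right direction, to cancel a sizeable effect. Nothing described points to one.

The supported conclusion is a reasonably precise null: high and low adherers had about the same odds of reporting increased rather than unchanged drinking, assuming unchanged is the reference, both before and after adjustment. Differences beyond about 10% in those odds are poorly compatible with the data, although smaller ones remain possible. This describes an association in these Canadians aged 50–96 and does not establish the absence of a causal effect. Decreased drinking and medium adherence need to be read from their own estimates.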